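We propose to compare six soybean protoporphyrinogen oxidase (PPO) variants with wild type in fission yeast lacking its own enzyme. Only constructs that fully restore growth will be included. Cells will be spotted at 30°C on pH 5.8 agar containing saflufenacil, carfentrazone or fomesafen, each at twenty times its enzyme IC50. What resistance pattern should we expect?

Most reviewers would ask whether a plant enzyme works in this host, but your entry criterion settles that. My concern is that three different chemicals get one delivery condition. Any candidate that such a condition suits poorly will seem inert. Bacteria screened on steroids show this: for unknown reasons, some pairings need a particular carrier, and a uniform recipe misses them.

Here, a herbicide ill suited to the agar would let everything grow, imitating broad resistance. In budding yeast, effective doses can be hundreds of times the IC50, saflufenacil works better at pH 3, carfentrazone works better at pH 6, and fomesafen can fail at both.

For your host this is a suspicion, so check it on wild type first. Run twofold steps around 500 µM saflufenacil and fomesafen and 100 µM carfentrazone, at both pH values, with matched solvent controls. Compare variants only where wild type nearly stops growing, and move any herbicide that never achieves this to an enzyme assay.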